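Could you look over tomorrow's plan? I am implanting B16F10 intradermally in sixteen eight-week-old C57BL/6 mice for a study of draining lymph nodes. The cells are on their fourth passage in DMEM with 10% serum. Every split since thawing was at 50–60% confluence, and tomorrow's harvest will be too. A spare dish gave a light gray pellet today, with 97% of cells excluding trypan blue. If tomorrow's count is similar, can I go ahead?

Yes, go ahead. A viability count can mislead when B16F10 has grown to 80% confluence or beyond and pellets black, because those cells remain alive yet form tumors poorly. Yours have never passed 60%, and their color agrees with that history, so the usual count is the right final check.

Confirm at least 95% viability tomorrow, hold the suspension on ice, and give each mouse 2 × 10^5 viable cells within an hour. Measure on day 4, when most tumors should be 2–4 mm across.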